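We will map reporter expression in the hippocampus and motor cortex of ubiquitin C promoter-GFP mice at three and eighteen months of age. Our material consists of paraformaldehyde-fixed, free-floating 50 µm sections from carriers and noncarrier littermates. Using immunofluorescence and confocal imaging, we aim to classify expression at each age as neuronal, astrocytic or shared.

**Detection check.** No cell type will be classified as negative until heated sections have been compared with adjacent unheated ones. Routine staining can show neurons clearly while missing GFP in fixed astrocytes, which would resemble transgene silencing. Noncarrier controls alone cannot uncover such false negatives.

**Processing.** At both ages, alternate sections from carriers and noncarriers will undergo retrieval before blocking (80°C, 15 minutes, 0.1 M Tris at pH 8.0, 50 mM glycine). After cooling and rinsing, they will join the untreated sections for labeling with anti-GFP and NeuN, GFAP or, in cortex, SOX9.

**Measurement.** Acquisition settings will be fixed at a level that captures dim astrocytes. Noncarrier tissue given the same treatment will define positivity. The endpoint is the percentage of marker-positive cells that also show GFP, calculated by animal, region and treatment.

**Decision.** Retrieval has limited, qualitative support, so its use depends on these pairs. It will be applied at both ages if it raises the endpoint while leaving noncarriers blank and morphology and markers intact. Without a gain, it will be omitted.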